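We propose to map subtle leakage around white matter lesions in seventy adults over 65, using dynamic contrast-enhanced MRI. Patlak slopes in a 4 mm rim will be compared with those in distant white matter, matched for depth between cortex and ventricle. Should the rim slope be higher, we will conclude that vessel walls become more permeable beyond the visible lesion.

Review: Many readers would blame proximity to the ventricles, but depth matching answers that. My concern is that a product is being read as one of its factors. Transfer across any barrier reflects both its extent and its ease of passage, and a rise could come from either.

In this case the slope multiplies permeability by vessel surface, so a rim with more surface could be declared leaky with normal walls. Plasma volume (vp), the intercept, helps only partly. Fewer, wider vessels, which lesions can have, hold more plasma per unit surface, so adjustment could also erase a true increase.

The authors should report rim slope and vp without presuming either direction, since laboratories disagree on both. They should then present regional contrasts with and without vp, with confidence intervals, from a repeated-measures model. The proposal should state that an unadjusted increase means more leakage per tissue volume, that one surviving adjustment suggests higher permeability without proving it, and that one disappearing leaves it possible.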